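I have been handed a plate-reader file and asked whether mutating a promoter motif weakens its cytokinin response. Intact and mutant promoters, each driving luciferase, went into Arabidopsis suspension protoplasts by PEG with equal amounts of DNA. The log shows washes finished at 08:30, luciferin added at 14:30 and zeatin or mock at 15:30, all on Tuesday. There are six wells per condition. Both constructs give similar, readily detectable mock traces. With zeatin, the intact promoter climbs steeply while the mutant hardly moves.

A transfected reporter makes luciferase even without hormone, so any response sits on top of whatever has already accumulated. After an overnight rest, that background can be large enough to make a good promoter look unresponsive. I should rule that out before blaming the mutation.

The log settles it. Substrate went in six hours after the washes and hormone an hour later, so there was no night in which enzyme could build up. The traces fit, too: the intact promoter rises clearly above a background much like the mutant's. I have no reason to change the schedule, and I can analyze the file in the ordinary way.

I will confirm that paired wells agreed before 15:30, then integrate every trace over the same period after treatment. For each construct I will report the treated area divided by the mock area, and the treated area minus the mock area, with the spread among wells. If those numbers bear out the curves, my answer is that the mutation weakens the cytokinin response in this experiment.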